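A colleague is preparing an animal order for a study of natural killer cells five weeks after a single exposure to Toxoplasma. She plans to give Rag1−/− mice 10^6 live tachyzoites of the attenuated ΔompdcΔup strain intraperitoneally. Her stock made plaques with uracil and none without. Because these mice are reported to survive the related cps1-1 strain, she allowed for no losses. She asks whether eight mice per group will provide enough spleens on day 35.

Expect no Rag1−/− mice to reach day 35 at this dose, however many she orders. ΔompdcΔup can multiply slowly in them while remaining auxotrophic, and is likely to kill them within two to three weeks. Her plaque test detects revertants but misses growth on traces of uracil. The cps1-1 record does not transfer, because that strain needs roughly thirty times more uracil to start dividing. Host uracil is the likely fuel, although this is unproven.

Before ordering, she should compare both stocks. She should wash them twice, infect fibroblasts, and add zero uracil or twofold steps from 0.25 to 512 µM. At 32 hours, she should count parasites in 50 random vacuoles per duplicate culture, in three independent experiments, and find where each strain first exceeds its zero control.

The five-week study calls for the more stringent strain. She should pilot its actual dose through day 35 with wild-type controls and humane endpoints, checking burden through day 12. Survival and variability in that pilot can then guide the group size.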